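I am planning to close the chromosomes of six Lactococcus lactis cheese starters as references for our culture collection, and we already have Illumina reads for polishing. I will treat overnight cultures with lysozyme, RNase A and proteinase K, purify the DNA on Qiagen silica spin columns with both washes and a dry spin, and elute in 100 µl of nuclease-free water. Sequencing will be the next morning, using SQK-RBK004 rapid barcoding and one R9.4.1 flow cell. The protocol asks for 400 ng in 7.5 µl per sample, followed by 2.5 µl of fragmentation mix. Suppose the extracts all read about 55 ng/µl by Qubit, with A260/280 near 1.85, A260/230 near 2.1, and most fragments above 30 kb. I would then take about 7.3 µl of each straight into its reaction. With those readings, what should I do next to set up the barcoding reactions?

Your arithmetic holds, since 7.3 µl at 55 ng/µl is just over 400 ng. It also means that the extract makes up nearly three quarters of each 10 µl reaction, so anything carried over with the DNA will reach the transposase almost undiluted.

The likely inhibitors from a silica column are guanidine salts and ethanol. An A260/230 near 2.1 argues against substantial salt carryover, and against much of the polysaccharide that some dairy strains produce. That ratio says little about ethanol, but your dry spin deals with it. Eluting in water adds no EDTA to compete for the magnesium the transposase needs, and one night in the refrigerator is too short for the lack of buffer to matter.

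Could there be much less chromosomal DNA than the number suggests? Leftover RNA would inflate an absorbance estimate, but you used RNase, and the Qubit dye is selective for double-stranded DNA. Plasmids do count towards the total, and cheese starters often carry several. However, the chromosomes are only about 2.5 Mb, so hundredfold coverage of all six takes about 1.5 Gb. An ordinary run should supply that with room for plasmid reads and uneven barcodes.

Length matters because closure depends on reads spanning the ribosomal operons and insertion sequences. The transposase will shorten your fragments, but starting above 30 kb should leave plenty that cross repeats of several kilobases. An unusually long duplication could still hold up one strain, though an extra cleanup would not solve that and would cost you DNA when you have no concentration to spare.

I am confident these extracts are ready, so go ahead as planned. Combine 7.3 µl of each with 0.2 µl of nuclease-free water and 2.5 µl of its own barcoded fragmentation mix, and flick gently to mix. Incubate for one minute at 30°C and one minute at 80°C, cool on ice, and continue with pooling and adapter addition according to the protocol.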